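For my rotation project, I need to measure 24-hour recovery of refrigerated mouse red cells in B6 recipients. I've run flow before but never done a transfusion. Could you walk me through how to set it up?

I'd transfuse labeled stored cells mixed with differently labeled fresh cells, then follow their ratio, which corrects for imperfect injections. Check that your animal protocol covers this, and practice tail vein injections with a trainer first.

Collect B6 blood aseptically by cardiac puncture under terminal anesthesia into CPDA-1, at 14% of final volume. Expect about 0.7 mL per donor and budget one donor per two recipients, plus extra for filter losses. Pool, leukoreduce through a neonatal filter, spin at 400 g for 10 to 15 minutes and remove supernatant to about 75% hematocrit. Store at 4°C. Seven to 14 days is usual, since mouse cells store less well than human cells.

GFP donors, such as UBC-GFP, are easiest for the stored blood because washing during labeling can remove fragile cells. Otherwise, use CFSE or biotin after storage. On the day, collect fresh B6 cells, label them with a far-red dye such as DiD and wash well. Mix stored and fresh cells about 1:1, dilute to 20 to 25% hematocrit in sterile saline and save some of the mixture for flow.

Start with five recipients per group, matched for sex and aged 8 to 12 weeks. Warm their tails and slowly inject 200 µL through a 27 to 30 gauge needle. Resistance or a bleb means you've missed. Retro-orbital injection under isoflurane, with a smaller volume, is a good fallback.

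At 10 minutes, 1 hour and 24 hours, take about 2 µL of blood away from the injection site into PBS with EDTA. Gate single red cells on log scatter and collect at least 2,000 events per labeled population, with unlabeled and single-color controls.

Percent recovery is 100 times the stored-to-fresh ratio at 24 hours, divided by that ratio in the injected mixture. Using the first bleed as baseline would miss damaged cells cleared within minutes. Include a fresh-versus-fresh group in your pilot, which should read near 100%.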